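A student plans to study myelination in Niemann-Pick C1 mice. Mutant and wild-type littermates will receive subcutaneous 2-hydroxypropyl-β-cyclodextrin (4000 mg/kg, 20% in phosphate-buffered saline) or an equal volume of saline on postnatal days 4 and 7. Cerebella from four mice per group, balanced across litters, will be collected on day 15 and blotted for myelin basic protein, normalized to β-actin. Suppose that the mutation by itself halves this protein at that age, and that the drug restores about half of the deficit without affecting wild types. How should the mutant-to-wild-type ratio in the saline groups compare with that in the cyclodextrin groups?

Taking wild-type myelin basic protein as 1, saline-treated mutants should be at about 0.5. Restoring half of the deficit adds 0.25, and wild types are unaffected, so the ratio should rise to about 0.75 with cyclodextrin.

Handling and injecting young pups is stressful, and one might wonder whether this alters myelination enough to distort the comparison. However, all four groups are handled on the same days and receive the same volume, with litters balanced. Any proportional effect shared by the genotypes cancels in each ratio. To change the answer, two brief injections would have to affect mutants substantially differently from wild types, and that difference would have to persist for eight days after the last one. Nothing here suggests this, and such a mild disturbance is unlikely to rival a twofold genetic effect.

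The straightforward prediction holds. The mutant-to-wild-type ratio should be lower in the saline groups, about 0.5 against about 0.75 with cyclodextrin, indicating partial rescue. Measured values will scatter around those figures with four mice per group.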